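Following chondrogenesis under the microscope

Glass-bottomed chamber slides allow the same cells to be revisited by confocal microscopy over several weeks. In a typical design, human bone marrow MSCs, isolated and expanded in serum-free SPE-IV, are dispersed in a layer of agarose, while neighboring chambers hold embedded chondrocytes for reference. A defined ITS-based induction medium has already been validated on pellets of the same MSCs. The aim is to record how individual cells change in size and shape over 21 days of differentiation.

Include 5% SPE-IV in the induction medium at every feed. Whatever the vessel, these MSCs can die in agarose within roughly ten days on pellet medium alone, and their shrinkage could be misread as differentiation. Healthy reference chambers offer no assurance, because chondrocytes, like pellets, survive unsupplemented. The added expansion medium maintains viability without preventing chondrogenesis, and ITS+ is not a proven replacement. Since support for this dose is limited to one laboratory, grow spare chambers with and without it and compare live/dead staining in place around day 10.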